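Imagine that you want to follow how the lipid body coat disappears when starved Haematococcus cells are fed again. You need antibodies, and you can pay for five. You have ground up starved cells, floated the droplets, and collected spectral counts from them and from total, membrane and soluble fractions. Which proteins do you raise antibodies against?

First, rank the droplet proteins by how much is there. Use counts over length, normalized within each sample and averaged, and skip obvious contaminants. Being near the top is qualification enough. Why not demand enrichment? Because in a crude but usable isolate, a real coat protein may exceed none of its control levels. So when your abundant marker looks flat and the droplets are intact, carry on, and derive no threshold from it. Nor should starvation response or a predicted anchor outrank amount. This rule is only lightly tested, so confirm colocalization with stained droplets before immunizing.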